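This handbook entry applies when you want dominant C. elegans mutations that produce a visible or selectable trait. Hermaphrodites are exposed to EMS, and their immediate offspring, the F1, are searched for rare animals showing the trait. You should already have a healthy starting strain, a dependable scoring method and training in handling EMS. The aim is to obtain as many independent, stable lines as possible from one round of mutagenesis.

Most people reach for late L4s or young adults. However, EMS lesions may become mutations only several divisions later, inside the F1 embryo, giving apparent mosaics that do not breed true.

1. Hatch bleached eggs overnight without food, because synchrony excludes older animals.
2. **Treat at L2**, about 16–24 hours after feeding at 20°C, so mutations can become fixed in the parent's dividing germline. L1 to L3 is acceptable. For slow strains, time the first molt beforehand.
3. Distribute parents over many plates and search throughout the brood. Sibling jackpots are smaller than expected, so they are little reason to treat later.
4. Single several candidates per positive plate, because some are sterile. Count one line per plate, because they may be siblings.
5. Confirm inheritance in the F2. Expect three-quarters mutants, or occasionally all. Finding none suggests mosaicism.
6. Divide transmitting candidates by fertile candidates, and treat earlier if the fraction is low. This check matters because the evidence is limited: adults are clearly poor, but the L4 penalty is less certain.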